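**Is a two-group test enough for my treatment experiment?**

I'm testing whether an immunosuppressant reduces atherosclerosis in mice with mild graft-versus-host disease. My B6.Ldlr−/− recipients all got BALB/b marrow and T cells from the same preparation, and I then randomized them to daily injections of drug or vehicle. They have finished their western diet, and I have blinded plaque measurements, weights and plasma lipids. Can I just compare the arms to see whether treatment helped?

**Best answer**

Yes. Take the drug mean minus the vehicle mean, give a 95% confidence interval, and use Welch's test if the distributions are reasonable. Account for cage if you assigned treatment by cage, and report both the root and the whole aorta.

The usual worry in this field concerns arms with different donor strains. A transplant replaces the cells that become plaque macrophages, so BALB/b grafts can leave smaller lesions than B6 grafts even though their T cells aggravate disease. People measuring alloreactivity therefore need to add or withhold T cells while holding the donor fixed. Your arms were injected from the same preparation, so donor ancestry cannot separate them. You need no additional transplant groups to answer your question.

Describe the result as the drug's effect in these recipients. It won't establish that the drug worked by suppressing alloreactivity, and your weights and lipids may point to other routes. Different labs have also reached different conclusions about plaque after allogeneic grafts, so check that your vehicle mice developed enough plaque for a reduction to be detectable.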